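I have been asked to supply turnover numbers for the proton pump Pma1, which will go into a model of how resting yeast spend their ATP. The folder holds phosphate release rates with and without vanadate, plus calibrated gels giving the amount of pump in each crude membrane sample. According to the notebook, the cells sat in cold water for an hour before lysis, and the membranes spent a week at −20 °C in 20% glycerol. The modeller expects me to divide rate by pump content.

These cells were starved, and then their membranes were frozen. I should expect the first step to remove about four fifths of Pma1 activity and the second about half of the remainder, glycerol notwithstanding. My gels count inactive pumps too, while the vanadate-sensitive rate could consist entirely of oligomycin-sensitive background. I might be dividing other enzymes' activity by the amount of Pma1.

Without oligomycin wells I cannot tell, and scaling up for storage loss would also multiply the background. I need new measurements.

I will prepare membranes from resting cells and an unstarved control, reserve portions for gels and protein assays, and measure activity that day. Parallel wells will get no inhibitor, 400 µM vanadate or 40 µM oligomycin. My numerator will be (total − vanadate rate) − (total − oligomycin rate). If that falls within replicate scatter, I will report undetectable activity and withhold the turnover number.

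My loss estimates rest on one strain lineage, so I will also freeze a portion and reassay it to see what storage costs us.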